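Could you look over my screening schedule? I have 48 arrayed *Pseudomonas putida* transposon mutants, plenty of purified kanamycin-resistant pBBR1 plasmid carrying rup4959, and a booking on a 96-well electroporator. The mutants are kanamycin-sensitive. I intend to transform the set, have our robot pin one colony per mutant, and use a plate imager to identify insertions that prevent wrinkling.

Replace the electroporation with triparental matings. Electroporation has been reported to rearrange this kind of construct, and your imager would count a clone with a broken cyclase as a hit. The evidence is qualitative and comes from one laboratory, so I cannot predict how many false hits you would get.

1. Combine 0.75 mL each of overnight recipient, *E. coli* donor, and pRK600 helper cultures. Include wild-type and empty-vector controls.
2. Pellet, rinse, resuspend in 50 µL LB, and leave on a 0.45 µm filter on plain LB agar overnight at 30°C.
3. Wash into 10 mL M9 and plate dilutions on LB with 100 µg/mL nitrofurantoin and 25 µg/mL kanamycin. No parent should grow alone.
4. Array at least 50 exconjugants per mutant, since one pin cannot reveal mixed types. Record proportions after 48 hours at 30°C, checking subtle textures under a stereomicroscope.
5. For each smooth hit, sequence the whole recovered plasmid, cure the strain, repeat the mating, and score 50 more.

Accept a gene only if smoothness persists with an intact plasmid and complementation restores wrinkles.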